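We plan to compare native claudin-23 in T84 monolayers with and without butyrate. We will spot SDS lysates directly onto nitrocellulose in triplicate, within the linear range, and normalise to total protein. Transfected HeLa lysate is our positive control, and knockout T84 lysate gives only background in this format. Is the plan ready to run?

**Best answer:** A transfected standard for a native protein makes me look for a criterion that only the standard might meet. Such criteria lose real but unusual targets. On a western, claudin-23 runs at 32 kDa in transfected HeLa but near 130 kDa in T84, probably as an oligomer, so looking only beside the control can miss it. There you need the whole lane and a knockdown.

That error requires selection by size, however, and you are spotting unseparated lysate. Small and large forms land in the same dot, and your knockout already addresses specificity. Go ahead as written, subtracting background and comparing the normalised signals between treated and untreated cultures.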